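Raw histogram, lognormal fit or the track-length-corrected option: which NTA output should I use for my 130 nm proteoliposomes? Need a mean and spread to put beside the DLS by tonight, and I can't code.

Use the track-length-corrected output. Short tracks give noisy sizes, which artificially broaden the raw histogram, and a lognormal fitted to that histogram inherits the extra width.

1. Process all captures with the correction on (FTLA in NanoSight software) and the same detection threshold. Given a choice, pick the iterative version, since a correction that forces a lognormal shape can understate the width. Check the temperature and viscosity, especially if your buffer contains glycerol or sucrose.
2. Check that you have at least 1,000 valid tracks in total, ideally from three to five captures.
3. Take the mean and SD from the exported summary and average each across captures. Keep them number weighted, as converting to intensity weighting can make vesicles look too uniform. The ± beside the mean is usually the standard error between captures, so use the separate SD entry for your spread.
4. Report "number-weighted hydrodynamic diameter, mean X nm, SD Y nm (NTA, track-length corrected)" beside the DLS Z-average and PDI.

Expect the DLS diameter to be similar or somewhat larger, because bigger vesicles scatter more light. Add (SD/mean)² as a unitless width to compare with the PDI, so 130 nm with an SD of 35 nm gives 0.07. Label it relative variance, as it need not match the PDI exactly.

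The correction can produce small extra peaks, so ignore any that don't repeat. If the corrected mean or SD jumps between captures, use the lognormal fit to the histogram tonight, provided there is one main peak. Quote its arithmetic mean and SD, and note that the width includes tracking noise.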